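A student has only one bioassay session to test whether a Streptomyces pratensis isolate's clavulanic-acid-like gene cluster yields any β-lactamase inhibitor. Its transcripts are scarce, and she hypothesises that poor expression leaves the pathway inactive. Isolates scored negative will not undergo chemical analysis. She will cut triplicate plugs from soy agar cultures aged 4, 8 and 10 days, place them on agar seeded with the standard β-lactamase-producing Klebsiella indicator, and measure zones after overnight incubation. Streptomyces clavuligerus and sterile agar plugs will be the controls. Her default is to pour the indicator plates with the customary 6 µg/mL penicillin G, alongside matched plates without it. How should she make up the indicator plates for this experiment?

A zone in this assay appears where enough β-lactamase is inhibited for the surviving penicillin to stop growth. The matched penicillin-free plates should identify antibiotics that act on their own, sterile plugs cover effects of the medium, and three culture ages reduce the chance of missing a brief production period.

The harder matter is what a negative would mean. Scarce transcripts could indicate an inactive pathway or one making very little product, and a negative ends the investigation. The assay therefore needs to detect weak production. S. clavuligerus is a proficient producer, so its zone would show that the plates work without showing that they are sensitive enough.

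Sensitivity depends on the penicillin concentration. At 6 µg/mL, a resistant Klebsiella is expected to have considerable enzyme capacity to spare, and most of it must be disabled before growth stops. Closer to the indicator's inhibitory concentration, modest inhibition can suffice. A weak producer could thus give no zone on the customary plates while every control behaves perfectly, apparently confirming her hypothesis. Replicate plugs would share the same detection limit.

Simply substituting one much higher concentration carries its own risk, because penicillin alone might suppress the lawn. The tolerance of her indicator at her inoculum is not given, and she has no second session in which to adjust. A short concentration series covers both possibilities for the cost of extra plates and plugs from the same cultures. Any penicillin-dependent zone would justify chemical analysis, though it would not yet tie the activity to this cluster.

She should pour identically seeded plates containing 0, 6, about 20, 60 and 200 µg/mL penicillin G, with triplicate plugs of each age and both controls at every level. She should score the isolate at the highest concentration that still supports an even lawn around the sterile plugs, counting a zone that is absent or clearly smaller without penicillin as grounds for chemical analysis, even if the 6 µg/mL plates show nothing.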